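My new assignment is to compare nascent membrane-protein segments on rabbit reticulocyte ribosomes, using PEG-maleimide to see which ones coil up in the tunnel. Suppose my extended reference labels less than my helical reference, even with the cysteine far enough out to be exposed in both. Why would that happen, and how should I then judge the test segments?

That would suggest unequal labelling plateaus. E. coli SecM in extract has them, with extended chains sometimes reaching half the compact level, so I need to check mine. Shielding outside the tunnel and unreactive aggregates are both conceivable, but neither is demonstrated.

Scanning seems the best response, although it lacks formal comparison with single readings. I will step cysteines from 45 to 20 residues from the P-site, recalibrating that range for rabbit ribosomes. Whichever segment shows a lasting fall from its own plateau furthest out, I will count as most compact.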